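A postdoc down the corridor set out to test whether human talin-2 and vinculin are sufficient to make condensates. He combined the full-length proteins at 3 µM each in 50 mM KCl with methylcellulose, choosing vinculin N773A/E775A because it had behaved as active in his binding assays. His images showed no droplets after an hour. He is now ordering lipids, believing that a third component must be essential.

Vinculin has two head–tail contacts, and a mixture with closed talin-2 stays essentially free of droplets while either holds. His mutant weakens only one, so the images do not show that a third component is essential. Activity in a binding assay is a less demanding test. He should introduce K944Q, R945Q and K1061Q alongside N773A/E775A and repeat the comparison with both versions. The protein must remain full-length, since D1 alone also fails. Expect the fivefold mutant to condense talin-2 in this low-salt, crowded buffer, though other conditions may behave differently.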